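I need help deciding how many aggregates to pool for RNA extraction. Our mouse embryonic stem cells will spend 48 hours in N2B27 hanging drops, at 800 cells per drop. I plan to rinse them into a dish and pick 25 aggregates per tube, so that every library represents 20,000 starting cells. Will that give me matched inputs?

Your tubes would be underfilled and unevenly matched. Unlike drops with serum and LIF, N2B27 drops yield several aggregates of differing sizes. If they averaged four, 25 typical aggregates would represent at most 25 × 800/4, or 5,000 starting cells.

Non-adherent, round-bottomed 96-well plates give one aggregate per well, making them the best bet here, although they are not proven more uniform than equivalently seeded drops. Seed 800 cells per well, measure diameters at 48 hours to check the match, and pool 25 wells for each library.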